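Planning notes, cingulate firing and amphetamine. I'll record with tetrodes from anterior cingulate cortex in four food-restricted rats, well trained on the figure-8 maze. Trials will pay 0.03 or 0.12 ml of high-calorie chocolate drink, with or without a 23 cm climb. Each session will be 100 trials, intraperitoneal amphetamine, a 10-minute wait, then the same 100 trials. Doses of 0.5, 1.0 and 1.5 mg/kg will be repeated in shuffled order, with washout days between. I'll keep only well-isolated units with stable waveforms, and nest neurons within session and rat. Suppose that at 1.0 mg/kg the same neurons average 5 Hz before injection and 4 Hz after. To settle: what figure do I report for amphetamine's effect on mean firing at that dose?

A before-and-after comparison works best in a preparation whose baseline holds still, such as a sensory neuron answering a repeated stimulus. Cingulate cortex in a hungry, working rat lacks that property, because its firing tracks effort, reward value and time on task.

By the injection, your rat will have drunk roughly 7.5 ml of rich chocolate, assuming equal numbers of each reward, and made dozens of climbs. It approaches 15 ml by the end. Every drug trial therefore comes from a more sated, more tired and recently injected animal. A drift of just 0.5 Hz would account for half your difference, and that is plausible here, although its direction is uncertain. Stable waveforms establish that you kept the same neurons, and shuffling doses balances order across days, but neither removes drift within a session. Comparing doses reveals only differences between doses.

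You can report a 1 Hz, or 20%, fall after injection, but this design cannot give you amphetamine's effect. Shuffle saline sessions into each rat's schedule, with identical timing and trials, and report the amphetamine change minus the saline change. If saline takes firing from 5 to 4.3 Hz, for example, the drug effect is only a 0.3 Hz reduction.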